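It is easy to read a small automated pore diameter as proof that a gel's walls lie close together. However, an isolated droplet of gel inside a wide pore also presents an edge. The program treats it as a wall, and a central speck can halve the answer.

It is equally easy to read paired shells as properly assembled plant geminivirus particles. Some mutants make pairs that never fuse, which only inspection of the junction exposes. Both mistakes assign an identity without checking how the object is built.

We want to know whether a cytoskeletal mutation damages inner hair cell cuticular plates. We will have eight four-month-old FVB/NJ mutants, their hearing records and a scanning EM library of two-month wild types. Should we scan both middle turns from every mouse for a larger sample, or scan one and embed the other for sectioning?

Scanning alone would again let geometry decide identity.

| What is seen | What is assumed | What else it may be |
|---|---|---|
| An edge | A pore wall | A trapped droplet |
| A pair | A fused particle | Two separate shells |
| A bulge | A damaged plate | A normal mature plate |

In at least one colony, wild-type FVB/NJ plates enlarge and gain a small knob by about four months, although hearing stays good. The reason is unknown. Measured against the library, even unaffected mutants could appear damaged.

Take the second option, and treat four-month wild-type littermates identically. Use their surfaces, at matching positions and angles, to set the scoring limits. Unlike droplets in an image stack, the deciding evidence is missing from surface pictures, so reanalysis cannot recover it. Cut radial sections for transmission EM, and distinguish the homogeneous, dense plate of normal age from one that is interrupted or displaced sideways.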